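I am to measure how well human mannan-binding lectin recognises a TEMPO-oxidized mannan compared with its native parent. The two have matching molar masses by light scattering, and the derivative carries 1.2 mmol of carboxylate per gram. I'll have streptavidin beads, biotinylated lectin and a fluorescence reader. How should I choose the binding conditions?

The obvious worry is chain breakage, but the matching masses dispose of that. What remains is that I'm comparing unlike materials, and conditions established for one may leave the other short of its best. Stem-cell-derived lung cells suffer this when given the support cells that primary cultures need, and end up looking less authentic than they are.

Borrowing native mannan's usual buffer would likewise make my derivative look too poor. With this lectin, 5 mM calcium can understate binding to carboxylated mannan, abundant though it is beside the carboxylates. Raising it to 30 mM or beyond wins back only a portion of the difference.

I'll therefore titrate both polymers at 5, 30 and 100 mM, keeping calcium constant within each run. I'll compare concentrations that give equal signals below saturation, base my estimate on the level where their ratio settles, and show all the curves.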